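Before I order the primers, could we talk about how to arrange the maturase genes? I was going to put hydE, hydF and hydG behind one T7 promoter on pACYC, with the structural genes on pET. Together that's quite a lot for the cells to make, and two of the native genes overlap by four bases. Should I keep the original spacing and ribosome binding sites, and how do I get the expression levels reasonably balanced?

Keep the two-plasmid plan, but give each maturase its own strong E. coli ribosome binding site, about seven bases before the start codon. Separate the overlapping pair so both reading frames stay complete, and silently remove the old internal binding site. The overlap probably couples translation, so I'd keep it only when copying a cluster already proven in E. coli, such as Shewanella's.

pACYCDuet is convenient, with hydG behind one promoter and hydE and hydF behind the other. Exact balance matters less than keeping the structural protein from outrunning maturation, so start with 0.1 mM IPTG at about 20 °C, anaerobically, with iron and cysteine.

Judge by specific activity. If you get abundant soluble but inactive enzyme, check the lysis first. Detergent protocols may inactivate a multisubunit hydrogenase, so try sonicating under argon with 1 mM DTT, plus 2 mM FMN if it binds flavin. If it stays inactive, move the maturases to a higher-copy compatible vector such as pRSFDuet.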